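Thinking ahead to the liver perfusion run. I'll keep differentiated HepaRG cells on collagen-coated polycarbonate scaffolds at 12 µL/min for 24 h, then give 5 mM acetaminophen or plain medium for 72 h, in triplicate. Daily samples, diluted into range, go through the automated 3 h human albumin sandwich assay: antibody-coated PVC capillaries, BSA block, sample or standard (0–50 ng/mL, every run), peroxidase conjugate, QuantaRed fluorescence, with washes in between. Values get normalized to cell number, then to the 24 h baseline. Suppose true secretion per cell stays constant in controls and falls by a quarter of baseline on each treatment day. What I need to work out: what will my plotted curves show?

The control curve should stay flat at about 1.0. The acetaminophen curve should fall roughly linearly from 1.0 at baseline to 0.75, 0.50 and 0.25 after one, two and three days of treatment, corresponding to 48, 72 and 96 h of perfusion.

At constant flow, the albumin concentration in the outflow is proportional to the total secretion rate. Correcting for dilution and dividing by the cell number at each time gives secretion per cell. Dividing by each culture's own baseline then removes starting differences between scaffolds. A flow of 12 µL/min delivers about 17 mL a day, so washout from a small chamber should be quick compared with the daily changes.

Could the capillary format and fluorescent readout bend the curves? They would have to respond differently to samples and standards, or be used outside their working range. This is the same sandwich chemistry as a plate ELISA, and standards pass through the same capillary procedure in every run. Differences in capture efficiency, gain or curve shape are therefore absorbed by calibration. Samples are diluted into range, and the washes remove medium and drug before the substrate is added. The format gives me no reason to expect a distorted trend.

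With ordinary scatter among the triplicates, the plot should show steady controls and a treated group that ends with about 75% less albumin secretion per cell.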